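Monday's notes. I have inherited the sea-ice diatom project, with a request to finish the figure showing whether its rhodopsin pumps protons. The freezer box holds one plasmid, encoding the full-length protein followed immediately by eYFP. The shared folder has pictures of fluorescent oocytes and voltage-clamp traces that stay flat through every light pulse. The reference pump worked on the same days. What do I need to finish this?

I can't call this negative yet. A directly attached eYFP, or even a little epitope, can silence a functional rhodopsin despite good fluorescence. I need an untagged clone with its native C terminus. That could reach the surface poorly, so I also need one with any targeting peptide trimmed, an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105), and the Kir2.1 trafficking signal between rhodopsin and eYFP. The precedent is narrow, so I'll check by recording all three in one oocyte batch. Until then, the figure says "undetermined".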